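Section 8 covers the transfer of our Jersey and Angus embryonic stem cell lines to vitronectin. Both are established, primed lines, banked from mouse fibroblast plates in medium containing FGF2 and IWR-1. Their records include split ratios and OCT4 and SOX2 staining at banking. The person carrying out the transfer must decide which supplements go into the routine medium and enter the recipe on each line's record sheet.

1. Adapt both lines in N2B27 with 1% low-fatty-acid BSA, 20 ng/mL FGF2, 20 ng/mL Activin A and 2.5 µM IWR-1, seeding with 10 µM Y-27632. This provides your reference. Monolayer growth is normal.

2. Retest IWR-1 before copying it into the recipe. It appears to oppose WNT from feeders, so the need may leave with them. Other laboratories report mixed outcomes, so check each line.

3. Run IWR-1 alone, neither drug, 3 µM CHIR99021 alone, and both. The WNT activator distinguishes low WNT exposure from lost sensitivity. Include withdrawal on feeders as a positive control.

4. Compare growth, OCT4 and SOX2 after four to five passages, because loss takes time. Expect markers to disappear only with CHIR99021 alone and in the feeder control.

5. If markers fade with neither drug, retain IWR-1, since residual feeders or endogenous WNT may be responsible. Investigate both.

6. Confirm karyotype, differentiation capacity and stability beyond 30 passages before permanent omission, because the supporting evidence is short-term. Keep IWR-1 for derivation and feeder plates.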